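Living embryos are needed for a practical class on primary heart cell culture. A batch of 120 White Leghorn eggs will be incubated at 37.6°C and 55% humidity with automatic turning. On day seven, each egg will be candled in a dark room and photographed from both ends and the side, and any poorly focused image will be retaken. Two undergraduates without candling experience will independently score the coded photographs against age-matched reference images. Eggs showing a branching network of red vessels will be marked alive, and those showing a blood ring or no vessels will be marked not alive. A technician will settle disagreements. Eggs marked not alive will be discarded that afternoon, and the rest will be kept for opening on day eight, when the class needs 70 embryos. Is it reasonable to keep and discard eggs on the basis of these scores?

By day seven, a living chick embryo has an extensive network of red vessels, and White Leghorn shells transmit light well enough to show it plainly. Distinguishing that from a clear egg or a blood ring requires little experience, especially with references of the same age. Three views reduce the chance of missing an awkwardly placed embryo, and blurred photographs will be replaced. Individual slips should mostly appear as disagreements and reach the technician.

Both students will see the same photographs, so they could agree and still be wrong. The likeliest case is an embryo that died so recently that its vessels still look normal, since a still image cannot show movement. Such an egg would be kept and discovered on opening, as would one that died overnight. Deaths are concentrated in the first few days and near hatching, however, so these should be few, and each would cost the class only the time needed to open another egg.

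Discarding a living embryo is the irreversible error. It would require a well-developed vascular network to be missed in all three views, either by both students or by one student and the technician. That is unlikely to happen often enough to threaten the supply. The class needs 70 of 120 eggs, or about 58%. If, for illustration, 80% were alive at candling and a pessimistic tenth of those were wrongly discarded or died overnight, about 86 would remain. A batch with very poor fertility could still fall short, but no scoring method could remedy that, and candling would at least give a day's warning.

Expert review of every egg, or a second candling of the rejects, would add work to rescue perhaps an occasional embryo that the class is unlikely to need. The scores are very likely to be accurate enough for this purpose, and the eggs can be kept and discarded as planned.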